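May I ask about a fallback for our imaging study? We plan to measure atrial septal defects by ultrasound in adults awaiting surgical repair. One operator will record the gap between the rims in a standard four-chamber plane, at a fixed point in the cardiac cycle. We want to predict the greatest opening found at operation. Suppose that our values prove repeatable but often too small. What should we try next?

A standard plane is defined by landmarks, and the opening need not line up with them. Whenever a noncircular gap is viewed in one prescribed section, its longest span can lie outside that section. The reading then comes out short, and does so just as reliably on every repeat.

Septal defects can be oval, so I would suspect that your plane crosses some of them along a shorter axis. You might then dismiss ultrasound as inaccurate, or waste effort on more operators. An emptied heart also differs from a beating one, so direction may not explain the whole discrepancy.

Retinal imaging offers a worked case. A macular hole is properly sized at the narrowest gap within its widest meridian. Because that meridian is usually not horizontal, routine horizontal scans undersize it, and holes just below a cutoff often belong in the next group. The retinal correction would not transfer to the heart, but the search over direction does.

Acquire a three-dimensional volume, or rotate the plane in small steps through 180° while keeping it centered on the defect. At the same cardiac phase, find the widest meridian and measure the rim-to-rim gap there, then measure at right angles to it. If direction is responsible, the most oval, most oblique defects should gain the most. In that case, adopt the widest meridian for all your measurements.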